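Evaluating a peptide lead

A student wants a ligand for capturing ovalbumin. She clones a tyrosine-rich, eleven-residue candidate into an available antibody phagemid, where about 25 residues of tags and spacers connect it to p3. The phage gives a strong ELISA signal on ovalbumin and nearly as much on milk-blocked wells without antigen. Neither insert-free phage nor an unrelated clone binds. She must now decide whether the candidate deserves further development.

The decision requires changing the linker while holding the peptide constant. A selective hydrophobic peptide can bind blocked wells when fused to a long tagged linker. Her clean controls lack this pairing, so they cannot exclude it, and additional blockers would still test the same fusion.

1. **Shorten the connection.** Remove the tags and intervening amber codon by inverse PCR to give signal peptide, peptide, three alanines and p3. Anti-phage detection requires no tag. Do not insert a flexible linker out of habit.
2. **Compare the constructs.** At matched virion concentrations, apply dilution series of both to target-coated and blocker-only wells. Include peptide-free phage for each vector.
3. **Read both curves.** Lower background with preserved target binding justifies keeping the peptide and the short vector. Persistent background calls for tests of plastic and blocker components. Only a loss of target binding justifies a longer spacer.
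4. **Diversify if needed.** Once the format is settled, fix essential residues and randomize tolerant ones. Hold the first residue constant, using glycine if tolerated, to limit signal cleavage bias.
5. **Select and rank.** Perform two independent single-round selections to limit growth bias, and deep-sequence input and eluates. Rank whole peptides by eluate frequency divided by input frequency. Verify reproducible hits by ELISA, since enrichment does not guarantee binding.
6. **Test the final format.** Check synthetic peptides for selectivity on the capture resin. Include earlier leads, because rankings can reverse between formats.

The three-alanine spacer is a starting point with a slender evidence base, and step 2 checks whether it suits a particular peptide. The mechanism is unresolved, because the deletion alters length, tag composition and the amber codon together. A short spacer will not cure an intrinsically sticky peptide and may be unsuitable for folded domains or recessed binding sites.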